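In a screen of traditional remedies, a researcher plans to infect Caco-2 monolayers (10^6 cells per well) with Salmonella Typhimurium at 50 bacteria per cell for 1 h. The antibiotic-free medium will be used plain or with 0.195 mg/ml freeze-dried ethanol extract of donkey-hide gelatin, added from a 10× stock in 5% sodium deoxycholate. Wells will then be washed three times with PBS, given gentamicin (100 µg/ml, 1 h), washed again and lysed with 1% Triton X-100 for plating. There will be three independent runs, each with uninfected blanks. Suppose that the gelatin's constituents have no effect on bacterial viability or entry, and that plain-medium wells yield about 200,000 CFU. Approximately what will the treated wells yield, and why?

The final count represents bacteria that enter a Caco-2 cell, remain on the plate through washing, and are sheltered from gentamicin by an intact host membrane. In plain medium, 5 × 10^7 bacteria yield 200,000 CFU, or 0.4% of the inoculum. An inactive extract would leave that unchanged only if the host cells survived the treatment.

The difficulty is the vehicle. A tenfold dilution of the stock leaves 0.5% sodium deoxycholate, about 12 mM, on the cells for an hour. This is above its critical micelle concentration of a few millimolar and is a concentration used in cell lysis buffers. Any serum in the medium would bind some, but is unlikely to bind enough to save the monolayer. Salmonella is bile tolerant and will largely survive, while the Caco-2 cells will dissolve or detach.

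The bacteria are therefore left free in the medium or attached to debris. The three PBS washes remove most of them, and gentamicin kills nearly all that remain because no intact membrane protects them. By the Triton step there is almost nothing to release. The uninfected blanks will not reveal the problem, since they yield no colonies whether or not the monolayer survives.

The treated wells should yield close to zero CFU, at most a small residue orders of magnitude below 200,000. This would resemble almost complete inhibition of invasion, but would be caused by deoxycholate destroying the host cells. The extract should be prepared in medium or another tolerated vehicle, such as DMSO at roughly 0.1–0.5% final, and compared with infected wells given the same vehicle, with monolayer integrity checked before lysis. Under those conditions an inactive extract should give about 200,000 CFU.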